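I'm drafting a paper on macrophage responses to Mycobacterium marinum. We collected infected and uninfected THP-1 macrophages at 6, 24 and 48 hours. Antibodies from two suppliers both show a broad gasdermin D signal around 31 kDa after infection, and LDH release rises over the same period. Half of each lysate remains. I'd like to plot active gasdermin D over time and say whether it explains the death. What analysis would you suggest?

Rerun the lysates beside an LPS plus nigericin control, and quantify only the band that migrates with its cleaved fragment. Mycobacterial infection of THP-1 cells can produce two bands at 30–32 kDa, with only the upper matching the pore-forming fragment. Different antibodies can bind both, so your agreement supports a gasdermin D origin without identifying either. Pooling them inflates the signal by a factor of 1 + lower/upper intensity, which could also distort your curve if their proportions shift.

1. Make the control by giving differentiated THP-1 cells 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes.

2. Include it on every gel with the infected and time-matched uninfected samples. Load 20 µg per lane on 12% Bis-Tris, run until a 1–2 kDa gap is resolvable, and keep exposures brief.

3. Assign the fragment by alignment. The doublet has little documentation, all in THP-1 cells, so verify which band matches in your hands. A lone band could be either species or both merged. When unsure, mix control and sample in one lane and see which band strengthens.

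4. For each time, calculate (matching band/actin in infected cells) divided by (matching band/actin in uninfected cells). Use band/actin alone if the uninfected signal is at background. Measure the other band separately and call it unassigned, because its activity is unknown.

5. Before connecting either band with virulence, add a nonpathogen such as M. smegmatis, which can also produce both.

6. Test the cause of death by repeating the LDH assay after gasdermin D knockout or inhibition. Confirm comparable bacterial uptake. If you use an inhibitor, check that it still prevents LPS plus nigericin killing after 48 hours of incubation. Infected cells can cleave gasdermin D yet die independently of it, so parallel curves cannot establish pyroptosis.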